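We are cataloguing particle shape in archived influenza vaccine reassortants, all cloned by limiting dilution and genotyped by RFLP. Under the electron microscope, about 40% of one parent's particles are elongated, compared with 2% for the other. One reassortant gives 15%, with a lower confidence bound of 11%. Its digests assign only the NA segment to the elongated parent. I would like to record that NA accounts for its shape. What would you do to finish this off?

Sequence all eight segments from the passage that went onto your grids, alongside both archived parents. Read the traces at positions that distinguish the parents, since repeated double peaks along a segment mean both versions are present. Dilution cloning can leave two populations together, and digests sometimes miss one that Sanger sequencing shows plainly. Your elongated particles might belong to a second reassortant carrying, for example, the other M segment.

Treating particle counts as additive, that population would need to make up (11 − 2)/(40 − 2), or about 24%, of the stock. Genotype known parental mixtures for each segment, and discard this explanation only if you reliably detect clearly less than that.

Next, pick fresh plaques, then genotype and image several subclones. A split in shape points towards mixture. Agreement still leaves shared mutations possible, so list changes from the parents and examine independent and reciprocal reassortants from the archive.

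Until shape follows NA across verified clones, record that the detected genotype implicates NA, but that mixture and other mutations remain possible.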